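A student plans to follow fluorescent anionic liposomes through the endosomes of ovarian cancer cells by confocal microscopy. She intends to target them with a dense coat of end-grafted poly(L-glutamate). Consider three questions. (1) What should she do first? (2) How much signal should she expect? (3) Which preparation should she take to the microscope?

(1) Compare bare, grafted and layered liposomes in her cells at equal lipid doses, washing and correcting fluorescence for background and brightness. Layering means adsorbing poly(L-arginine), then poly(L-glutamate).

(2) Polymer identity alone cannot tell her. In one ovarian cancer line, at least, her graft lowers association about tenfold from bare, while layering raises it about tenfold. Yet grafted hyaluronan increases uptake in CD44-rich liver cancer cells.

(3) Layered particles tend to remain on the surface, whereas bare ones enter rapidly. For endosomal imaging, she should start with bare liposomes.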